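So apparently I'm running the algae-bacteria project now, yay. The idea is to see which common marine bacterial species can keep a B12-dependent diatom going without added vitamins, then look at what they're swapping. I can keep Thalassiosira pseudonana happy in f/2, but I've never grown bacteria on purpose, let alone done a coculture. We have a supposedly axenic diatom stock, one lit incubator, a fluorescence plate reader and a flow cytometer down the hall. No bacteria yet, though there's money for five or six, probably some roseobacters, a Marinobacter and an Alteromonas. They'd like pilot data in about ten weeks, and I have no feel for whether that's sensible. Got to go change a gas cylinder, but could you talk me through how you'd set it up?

Ten weeks is sensible for finding who supports growth, but identifying what they swap will take longer. Order Ruegeria pomeroyi DSS-3, which is known to supply this diatom with B12. Choose the others as sequenced strains, checking each one's own genome for an intact B12 pathway, since one isolate, even the type strain, can't speak for its species. Broken genes still show up in searches, so look for pseudogene flags and prefer roseobacters with measured B12 release. Marinobacter and Alteromonas are likely negatives.

1. In weeks 1 to 3, check the diatom is axenic using SYBR Green cytometry and marine agar. Transfer it through B12-free f/2 with silicate, made in artificial seawater, until growth falls behind supplemented controls. Keep biotin and thiamine for now.
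2. Meanwhile, streak the bacteria on Marine Agar 2216, grow single colonies in marine broth at 25 °C for one to three days, and freeze stocks in 20% glycerol.
3. In week 4, wash the bacteria three times, since broth carryover can fake a rescue. Add about 100,000 per mL to 10,000 diatoms per mL, in triplicate 25 mL flasks under your usual conditions. Include diatoms alone with and without B12, bacteria alone, and cocultures with B12 to reveal inhibition.
4. Through week 9, read chlorophyll daily (excitation 440 nm, emission 680 nm) and count both partners twice weekly. Trust rescues that survive three transfers.

Freeze filtered supernatants and cell pellets at each transfer, so the exchange work has samples waiting.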